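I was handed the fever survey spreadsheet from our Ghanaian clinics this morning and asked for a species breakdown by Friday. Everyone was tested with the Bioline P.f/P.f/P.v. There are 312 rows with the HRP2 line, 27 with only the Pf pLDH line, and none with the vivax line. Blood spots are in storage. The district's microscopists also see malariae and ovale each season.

Where would malariae and ovale land in this sheet? Probably among those 27, because the supposedly falciparum-specific pLDH line appears to pick up most such infections while the other lines stay blank. I can't even pencil those rows in as falciparum without hiding other species.

Friday's table will show 312 falciparum and 27 malaria of unresolved species, making 339 positives. I'll request four-species PCR on the spots before reassigning anyone. Labs disagree about this cross-reaction, so I'll match the PCR results to our line patterns to see whether it holds here.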